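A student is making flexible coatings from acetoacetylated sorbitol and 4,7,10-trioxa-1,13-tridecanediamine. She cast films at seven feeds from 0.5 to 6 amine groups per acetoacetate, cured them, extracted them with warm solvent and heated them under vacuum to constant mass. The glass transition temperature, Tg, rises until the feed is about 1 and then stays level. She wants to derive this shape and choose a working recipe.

First count the ring that this diamine could close when attached at only one end. It would contain the n spacer atoms, both nitrogens and one enamine carbon, making n + 3 atoms. For 1,3-diaminopropane that is six, and excess feed then appears to trap acetoacetates as cyclic aminals, which link nothing and lower Tg. Here n is 13. A sixteen-membered ring is unfavorable, so ordinary stoichiometry applies.

Let r be the amine groups fed per acetoacetate, and x the fraction of acetoacetates in bridges.

Below r = 1, nearly every amine finds a partner, so ideally x = r.

Above r = 1, some diamines initially hang by one end. On heating, a pendant amine attacks another pendant unit's enamine, making a bridge and releasing a diamine. Removing that diamine drives x toward 1.

Thus x ≈ min(r, 1). Since Tg increases with bridging, it should climb and then flatten, as hers does. She can read the plateau as essentially complete cure and use about 1.1 amine groups, or 0.55 mol of diamine, per mole of acetoacetate.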